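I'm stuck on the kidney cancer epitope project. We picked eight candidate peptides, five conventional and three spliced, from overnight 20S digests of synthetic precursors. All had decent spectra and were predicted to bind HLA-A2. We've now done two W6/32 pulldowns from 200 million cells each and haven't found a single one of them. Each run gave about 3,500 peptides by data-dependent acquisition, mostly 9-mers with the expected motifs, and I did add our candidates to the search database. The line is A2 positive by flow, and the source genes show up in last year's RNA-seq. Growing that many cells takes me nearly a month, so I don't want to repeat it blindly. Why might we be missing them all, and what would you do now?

My best bet is that most of these candidates are presented at very low levels or not at all. Overnight 20S digests show what can be made under forcing conditions, but in cells a peptide must also survive peptidases, TAP transport and ERAP trimming. Spliced candidates are particularly uncertain, since they may depend on a precursor's artificial ends or come from digested synthesis impurities.

The next likeliest cause is sensitivity. Your 3,500 peptides show that the pulldowns work, but data-dependent acquisition easily misses scarce ligands, so zero out of eight is unsurprising. Source expression could also be low or have drifted.

I would hold off on another large culture and work in this order:

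- Check the existing data for a strong A2 motif and other peptides from your source proteins. Confirm current expression by qPCR or western blot, that the line encodes your exact sequences, and that it is A*02:01, since flow does not establish the subtype.

- Order heavy-labelled versions of all eight. Use them to verify the digest assignments, then look for matching precursors at the expected retention times in your old runs. Include oxidised methionine and modified cysteine where relevant.

- Run targeted PRM on any remaining eluate, spiking in a few femtomoles of each standard. Test the standards alone first, because unlabelled contamination can give a false positive.

- Repeat the digests at 1, 2 and 4 hours, using the proteasome type your cells express, and test binding by T2 stabilisation. Prioritise good binders that appear early. Drop spliced candidates whose junctions already occur in impurities in the undigested precursor. Confirm the rest with independently synthesised precursor, extended with native sequence if the candidate includes its first or last residue.

For the survivors, do one PRM experiment using BB7.2 to enrich A2. Treating part of the culture with interferon gamma, around 100 U/mL for 48 hours, raises HLA, although immunoproteasome induction can destroy some epitopes. Freeze pellets as you expand.

If that is negative, overexpress the antigen in an easily grown A2-positive line. Detection there suggests abundance is limiting, while another negative would make me switch to candidates among the A2 ligands you have already identified.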